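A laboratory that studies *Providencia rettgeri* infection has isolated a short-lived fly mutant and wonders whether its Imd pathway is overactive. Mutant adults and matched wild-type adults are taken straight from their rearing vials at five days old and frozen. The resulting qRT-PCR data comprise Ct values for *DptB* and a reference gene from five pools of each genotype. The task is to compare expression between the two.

Use *DptB* as planned, reporting 2^(−ΔΔCt) relative to wild type. These flies were never challenged, so the transcript is far from full induction.

The difficulty arises six hours into a strong *P. rettgeri* infection, when Diptericins can overlook a missing inhibitor that *Attacin D* exposes. Depending on the stimulus, Toll may also share control of a transcript and mask the loss of a Relish-only repressor. Reports vary among laboratories, so check readouts against a *pirk* mutant when working with infected flies. This resting comparison needs no change.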